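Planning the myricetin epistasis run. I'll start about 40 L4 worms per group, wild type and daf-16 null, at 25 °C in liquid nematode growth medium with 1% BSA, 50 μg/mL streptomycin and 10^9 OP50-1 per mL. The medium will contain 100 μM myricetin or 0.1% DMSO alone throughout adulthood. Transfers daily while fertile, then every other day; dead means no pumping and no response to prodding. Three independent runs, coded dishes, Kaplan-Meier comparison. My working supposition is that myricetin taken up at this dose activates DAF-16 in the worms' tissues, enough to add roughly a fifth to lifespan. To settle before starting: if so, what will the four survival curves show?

The wild-type myricetin curve should lie to the right of the wild-type DMSO curve by about a fifth. The two daf-16 curves should lie almost on top of each other, both to the left of untreated wild type. As rough figures for 25 °C, if wild-type controls have a median adult lifespan of 15 days, expect about 18 with myricetin and about 10 to 12 for both mutant groups.

The reason is that the benefit is supposed to pass through DAF-16. A null has no DAF-16 to activate, so it gains nothing. It also loses the basal protection that DAF-16 provides, which explains its shorter life on vehicle.

Could myricetin put the worms off their food and extend life by dietary restriction instead? That would take a substantial, sustained fall in intake. These worms are suspended in plentiful bacteria, renewed at each transfer, with no drug-free patch to move to, and nothing here suggests that 100 μM suppresses feeding. Restriction through reduced pumping, as in eat-2 mutants, also extends life largely without DAF-16, so it would tend to move the treated mutant curve right as well. Some restriction regimens do need DAF-16, but that is no reason to think one is operating here. The possibility doesn't change the prediction or the design.

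About 40 worms per group in each of three runs gives roughly 120 per condition before censoring, which should comfortably resolve a 20% shift. Censor lost, bagged or ruptured animals, and compare drug with vehicle within each genotype by log-rank test, stratified by run. Report both effect sizes and the genotype-by-treatment interaction, since the claim is that the response differs between strains.

Go ahead as planned, expecting about three extra days in wild type and essentially none in the null.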